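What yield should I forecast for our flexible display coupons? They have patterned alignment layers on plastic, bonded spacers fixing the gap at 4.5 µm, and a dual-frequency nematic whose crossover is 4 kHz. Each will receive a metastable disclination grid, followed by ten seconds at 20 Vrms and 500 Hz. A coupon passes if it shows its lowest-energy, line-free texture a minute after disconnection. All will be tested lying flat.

Flow caused by flexing is the obvious objection, but the coupons stay flat with a fixed gap.

The test does assume that a state suppressed is a state erased. Where a barrier protects an arrangement, a strong external force may only distort it, and remnants probably seed its recovery when the force is lifted. The 500 Hz field will reorient our bulk liquid crystal, yet could leave such remnants of grid. Partial regrowth occurs in conventional patterned cells, even at this voltage, so I suspect it on plastic. I can't put a number on the yield, but it may be falsely low, with sound coupons rejected as badly aligned.

I'll propose replacing the purely low-frequency erase. Conventional cells clear when they are first taken through the crossover, where vigorous director fluctuations disrupt the network. For ours I'll begin with a constant 8 Vrms, descend from 10 kHz to 1 kHz over tens of seconds, hold until the coupon is mostly vertical with no lines, and disconnect. I'll alternate both routines on the same coupons, inspecting at zero field without polarizers. If the erase is at fault, grid patches should disappear after the swept cycles.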